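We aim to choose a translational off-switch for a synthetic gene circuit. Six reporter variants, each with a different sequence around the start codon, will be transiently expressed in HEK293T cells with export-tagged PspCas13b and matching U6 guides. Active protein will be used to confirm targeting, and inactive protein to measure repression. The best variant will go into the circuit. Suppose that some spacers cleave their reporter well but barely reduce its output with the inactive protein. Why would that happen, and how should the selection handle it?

This pattern is a known behaviour of U6 guides with cytosolic Cas13b. A spacer can support cleavage and still block translation weakly or not at all, with the extent depending on the target. Guides from a modified U1 cassette block better with the same protein. Selecting on the U6 data could therefore exclude a usable switch.

The probable cause is that too little guide leaves the nucleus. U6 guides for CasRx are predominantly nuclear even when that protein is cytosolic, and U1 produces capped guides that reach the cytosol. For Cas13b, this explanation remains an inference, and U1 may instead work by supplying a greater amount of intact guide. Both explanations lead to the same procedure.

1. All six guides will be rebuilt behind a human U1 promoter of about 400 bp, with adenosine in the first transcribed position.
2. A 30-nucleotide spacer across the start codon and the PspCas13b direct repeat will replace the snRNA body. Neither stem-loop 4 nor the Sm site, which signals nuclear re-import, will remain.
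3. The native downstream region and 3′ box will follow the guide. A non-targeting construct will be built identically.
4. Each reporter will be transfected with inactive, export-tagged PspCas13b and either its own guide or the control, at equal doses and in three independent replicates.
5. Output will be normalised to a cotransfected reference. Repression will be calculated as 1 − (targeting output / non-targeting output), separately for each variant. Reporter mRNA will be measured to confirm that the reduction is translational.

Cleavage results will not enter the ranking, because they do not predict successful blocking. Any improvement over U6 will be reported as better performance, without being taken as evidence of where the guides reside. The variant with the strongest reproducible repression under U1 will go into the circuit, together with its U1 guide cassette.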